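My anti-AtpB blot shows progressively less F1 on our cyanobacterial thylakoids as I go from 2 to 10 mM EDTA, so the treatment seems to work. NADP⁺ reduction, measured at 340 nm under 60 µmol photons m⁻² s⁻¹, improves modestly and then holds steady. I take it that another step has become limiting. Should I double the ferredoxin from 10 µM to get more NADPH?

Leave the ferredoxin alone, since 20 µM inhibits. The likelier limit is light absorption. As EDTA takes away F1, it also takes away phycobilisomes, and at your intensity that loss consumes much of the benefit. Loading equal chlorophyll cannot compensate, because these antennae have none.

Reprobe your blot for phycobiliproteins, and purify intact phycobilisomes on a sucrose gradient in 0.8 M potassium phosphate, pH 7.0. Wash your 10 mM EDTA membranes twice in buffer containing 10 mM MgCl₂. For each milliliter, mix 5 µg chlorophyll with antennae supplying about 18 µg phycocyanin and 9 µg allophycocyanin. Allow 20 minutes of binding in darkness at room temperature, spin down, and assay. Do the same for unstripped membranes, and keep raising the antenna amount until it brings no further gain.

Your modest improvement should grow to around twofold, although that size is uncertain for other strains and lighting. Test it against reconstituted, unstripped membranes containing 2 mM ADP, with and without 5 µM FCCP. A rate well below the FCCP value suggests leftover F1 or other damage.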